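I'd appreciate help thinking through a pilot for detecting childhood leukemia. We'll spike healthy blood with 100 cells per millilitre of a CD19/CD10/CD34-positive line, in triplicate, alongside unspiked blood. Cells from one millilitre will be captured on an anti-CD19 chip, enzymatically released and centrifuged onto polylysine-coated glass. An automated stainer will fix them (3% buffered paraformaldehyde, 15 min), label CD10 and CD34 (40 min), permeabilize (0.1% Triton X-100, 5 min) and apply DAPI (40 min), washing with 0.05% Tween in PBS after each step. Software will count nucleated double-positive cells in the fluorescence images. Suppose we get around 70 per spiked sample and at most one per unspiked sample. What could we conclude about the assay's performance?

My first thought is about where the missing 30 cells went. Repeated automated washes could lift some off the glass, and the unspiked sample wouldn't correct for that, since it has almost no target cells to lose. But the cells are spun onto polylysine and fixed before the washes, which should hold them well against such mild detergent. More decisively, the count comes after every step. Even if capture, release and deposition were perfect, staining could have lost only about 30%, and its real share is probably smaller. Any detachment is already included in the result.

Could the 70 be something other than the added cells? Normal B cells will also bind anti-CD19, but mature ones lack the combination of CD10 and CD34. The unspiked blood contains the same normal cells and undergoes the same processing, so that background really should cancel. At one cell or fewer, it can't explain the signal.

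Then I ask how these samples differ from a child's blood. A cell line is relatively uniform, whereas patient blasts can have less CD19 or lack CD10 or CD34. Children can also have more circulating normal B-cell precursors carrying all three markers than an adult donor would. Those differences could matter considerably for a diagnostic cutoff, but they don't undermine a pilot measuring recovery of this line in this blood.

I would conclude that the assay works well at the tested level, with roughly 70% recovery from blood to final image at 100 cells per millilitre, and a background of at most one cell per millilitre. That is clear analytical separation, though it doesn't yet establish a detection limit or clinical accuracy. I would next run lower spikes, perhaps 5 to 50 cells per millilitre, followed by blood from children with and without leukemia.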